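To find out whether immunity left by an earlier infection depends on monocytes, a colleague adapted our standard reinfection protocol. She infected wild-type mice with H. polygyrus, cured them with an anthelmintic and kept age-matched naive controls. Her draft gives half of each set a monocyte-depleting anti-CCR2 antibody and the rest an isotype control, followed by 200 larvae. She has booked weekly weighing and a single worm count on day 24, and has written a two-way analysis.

The naive depleted group may never reach that count. Larvae leave the gut wall on days 7–9, when non-immune CCR2 knockouts can die with intestinal bleeding although vaccinated ones survive. Whether antibody depletion does likewise is uncertain, so she should pilot it, including previously infected and unchallenged depleted mice. She needs humane endpoints, close checks on days 6–10 and survival records. If losses occur, she should sample matched groups on days 5–6 for establishment. Her main comparison should be depleted versus isotype-treated immune mice, with naive isotype controls confirming infection.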